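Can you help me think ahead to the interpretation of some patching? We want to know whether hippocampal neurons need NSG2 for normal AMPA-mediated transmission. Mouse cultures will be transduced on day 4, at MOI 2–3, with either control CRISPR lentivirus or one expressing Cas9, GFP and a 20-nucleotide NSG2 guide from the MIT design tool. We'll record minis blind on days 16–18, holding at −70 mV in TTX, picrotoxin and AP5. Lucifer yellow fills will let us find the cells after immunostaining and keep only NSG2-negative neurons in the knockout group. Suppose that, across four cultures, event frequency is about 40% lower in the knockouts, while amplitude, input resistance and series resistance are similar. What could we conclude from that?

Let's put numbers on the manipulation. An MOI of 2–3 gives roughly 86–95% transduction, and 12–14 days should allow editing and protein turnover, with staining removing the escapers. Most inputs to each recorded neuron will therefore also be transduced, so we cannot assign the effect solely to that cell.

Could the guide also cut NSG1? That would generally require a site with only about three or fewer mismatches beside a suitable PAM. At a rough 60% nucleotide identity, we would expect eight mismatches in twenty, and the design tool screens for close matches. This is unlikely, and a quick alignment would check it.

Could smaller minis be slipping below threshold? Losing 40% of events that way would usually shift the amplitude distribution too. Similar amplitudes and resistances argue against that being the main explanation.

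We can conclude that NSG2 is needed for normal AMPA-mediated miniature transmission in these cultures, with its loss reducing frequency while sparing the size of detected events. Fewer synapses with functional AMPA receptors would fit, but so would fewer synapses overall or reduced spontaneous release. Synapse counts with surface AMPA receptor staining would help separate these, and rescue would strengthen the attribution.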